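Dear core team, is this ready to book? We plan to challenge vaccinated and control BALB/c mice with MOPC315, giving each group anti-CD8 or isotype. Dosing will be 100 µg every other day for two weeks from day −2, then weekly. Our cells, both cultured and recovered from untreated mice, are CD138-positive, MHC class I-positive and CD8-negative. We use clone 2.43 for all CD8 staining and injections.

Thanks for the details. Whenever one antigen determines what is removed, we ask what else carries it, because a marker that is exclusive in one tissue may be shared in another. Excluding CD14-positive monocytes works well in human blood, yet in liver it throws away real T cells. Your myeloma itself reportedly carries CD4, and anti-CD4 can curb its growth, probably directly, disguising any loss of protection.

That requires the antibody to bind the tumor. Your cells are negative with the very clone you will inject, before and after growth in mice, so ordinary CD8 depletion is appropriate.

Please book all four groups as written, but measure depletion with a noncompeting antibody, such as a validated anti-CD8β, and adjust the dose accordingly, since injected 2.43 can hide surviving cells from staining with the same clone. Under each antibody, calculate protection as mean log tumor burden in controls minus that in vaccinated mice. The drop in protection with anti-CD8 estimates the subset's contribution.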